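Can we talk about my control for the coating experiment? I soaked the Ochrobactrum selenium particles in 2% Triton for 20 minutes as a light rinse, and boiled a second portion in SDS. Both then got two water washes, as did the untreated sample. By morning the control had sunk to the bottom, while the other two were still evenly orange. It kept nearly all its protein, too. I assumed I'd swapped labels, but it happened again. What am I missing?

Your labels are probably fine. Assuming your control is the Triton portion, my best bet is that the Triton itself clumped it. At 2%, over a hundred times its critical micelle concentration, it is a real extraction. The natural coat can be rich in lipid, and Triton may remove stabilizing material while leaving most of the protein. Boiling SDS strips more, but some SDS may stay bound and keep the particles apart by its charge. The mechanism is unproven and detergent effects vary between preparations, so check yours.

Invert the tubes and compare size, polydispersity and zeta potential in all three. If the Triton portion returns to the untreated size, you have reversible settling, and mixing before sampling may be all you need. If it stays much larger, it has aggregated, which you can confirm by TEM across several fields. Don't assume the SDS portion is unchanged because it is still orange, since size may hold or grow after SDS. Assay lipid and carbohydrate too, because protein alone won't show that the coat is intact.

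For the next attempt, make the water-washed, untreated sample your control and count Triton as a second treatment. Give all portions identical spins, buffer and brief cold bath sonication, and avoid hard pelleting, which makes clumping worse. Wash them four or five times, following size and zeta potential. If the SDS sample starts settling with extra washes, residual detergent was probably holding it up.

If it was actually the untreated sample that sank, suspect cells, envelope fragments and DNA, which tie the particles into flocs and add to the protein reading. Look at the sediment under phase contrast. Cells or ragged material holding orange clumps point to debris. In that case, clean the whole batch before splitting it. Treat the lysate with DNase and magnesium, remove large debris with a brief slow spin, checking that the color stays up, and use a sucrose cushion if needed.

If the sediment looks clean but stays clumped, measure the pH and try a portion in 5 mM buffer at pH 7.5 to 8. Improvement there points to charge. Protein doesn't guarantee stability, particularly near its isoelectric point, and unbuffered water is often slightly acidic.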